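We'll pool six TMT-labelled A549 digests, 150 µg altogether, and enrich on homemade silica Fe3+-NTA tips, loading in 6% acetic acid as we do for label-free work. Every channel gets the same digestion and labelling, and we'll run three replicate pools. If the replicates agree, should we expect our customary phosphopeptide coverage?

All your replicates share one attachment, so their agreement can't reveal what it does. Labels can create or weaken contacts quite reproducibly. A green fluorescent tag can make a mutant kinase gather at the tips of cilia in clone after clone, possibly by sticking to itself, while another tag doesn't.

Your shared attachment is TMT, and its known effect is poorer capture. Expect tidy ratios but reduced coverage, which you could mistake for sparse phosphorylation.

Labelled phosphopeptides tend to pass through Fe3+-NTA in 6% acetic acid, so equilibrate and load in 0.5%, around pH 3. In a labelled pilot, desalt and re-enrich the flow-through and washes. Divide each peptide's first-eluate area by its total across both eluates to estimate recovery, remembering that this omits whatever never binds.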